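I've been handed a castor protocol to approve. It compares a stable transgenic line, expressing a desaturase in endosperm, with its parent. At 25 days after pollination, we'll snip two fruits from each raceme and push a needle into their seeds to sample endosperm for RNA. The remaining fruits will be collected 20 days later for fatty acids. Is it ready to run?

Needles, young seeds and a harvest weeks away sound like a bad combination. Immature tissue can recover poorly from wounding, perhaps because it is still dividing. When castor is injected with Agrobacterium at 20–30 days, nearly all the seeds abort within 20 days. Such work has to wait until about day 40, and accept losing 50–60% even then.

For that to happen, though, the seed that receives the needle must be the one that has to keep growing. Ours are punctured only after being picked, and have no further growing to do. The seeds destined for oil analysis inherit their construct and are never injected. I have no reason to delay the sampling or to tag extra fruits for injection losses. I'll approve it as written, with RNA at day 25 and oil at day 45.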